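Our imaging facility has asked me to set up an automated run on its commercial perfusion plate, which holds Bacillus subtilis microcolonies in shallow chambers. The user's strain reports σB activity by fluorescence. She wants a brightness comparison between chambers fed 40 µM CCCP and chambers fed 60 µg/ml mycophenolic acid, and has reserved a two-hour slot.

Two hours will shortchange the mycophenolic acid. In mother machines it needs around 190 minutes to reach half-maximum and then holds, while CCCP needs around 20 and fades. Changing the chamber is unlikely to erase that gap, though I must check the timing here.

I will rebook for at least 10 hours after drug arrival, seeding sparsely to limit crowding. I will score CCCP at its brief peak. For mycophenolic acid, I will average four to six flat frames where (mean − baseline)/(maximum − baseline) stays above 0.9. Both scores get their baselines subtracted.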